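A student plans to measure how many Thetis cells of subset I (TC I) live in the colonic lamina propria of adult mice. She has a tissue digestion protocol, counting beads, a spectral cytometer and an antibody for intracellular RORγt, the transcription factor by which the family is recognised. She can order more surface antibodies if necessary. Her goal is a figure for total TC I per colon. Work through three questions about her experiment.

**1. The usual approach selects RORγt-positive cells and then divides them into subsets, but it can leave TC I behind. Why?**

Any TC I without detectable signal is thrown out at the first step. In steady-state mesenteric lymph nodes of two-week-old mice, about 40–50% of TC I are negative for the Rorc-Venus reporter, although their transcriptomes identify them as TC I. RORγt-Cre fate mapping also fails to label most of those negative cells. This subset has the least RORγt protein of the four, and the likely explanation is expression too faint or fleeting to register.

**2. How should she gate instead?**

She should define the population without RORγt.

- Select live single cells. Requiring CD45 is sensible, because NCAM1, used below, also occurs on neural and some stromal cells.
- Remove cells positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C.
- Remove cells high for Siglec-F.
- Keep cells that are high for MHC class II and positive for NCAM1, which separates TC I from conventional dendritic cells.
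- Only then display RORγt, recording the total and its positive and negative fractions.

**3. Is that certain to give the right answer in adult colon?**

No. She can rely on the reporter missing many TC I in young mesenteric nodes, and on the surface gate as a workable way to count them there. The size of the loss isn't established for adults, non-lymphoid tissue or antibody staining, and her experiment involves all three. She therefore needs her own check. In one stained colon sample, she should count the final gate with and without the RORγt requirement. Subtracting the smaller count from the larger shows how many candidate TC I that requirement would exclude. She should run this check first, then report the full gate with those candidates shown as a separate fraction.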